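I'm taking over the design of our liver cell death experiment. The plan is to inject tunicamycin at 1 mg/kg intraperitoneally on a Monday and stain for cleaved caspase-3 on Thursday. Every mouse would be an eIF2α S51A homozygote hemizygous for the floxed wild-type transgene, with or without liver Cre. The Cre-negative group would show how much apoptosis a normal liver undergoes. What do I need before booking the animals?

I need another control. These rescued homozygotes look well at rest, but this challenge destroys hepatocytes and kills them within three days, probably because they have too little wild-type protein. Checking transgene mRNA wouldn't reassure me, since it is plentiful and adds little protein.

Most heterozygous carriers survive, so Cre-negative littermates of that genotype will be my baseline. I'll analyze rescued homozygotes separately as possible partial loss-of-function mutants. I'll book the heterozygous carriers today, set humane endpoints, and first try collecting everyone within 24 hours.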